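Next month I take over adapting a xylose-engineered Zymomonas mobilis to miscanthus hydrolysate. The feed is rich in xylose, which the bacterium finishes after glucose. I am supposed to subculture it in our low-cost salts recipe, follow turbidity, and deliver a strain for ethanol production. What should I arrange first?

Turbidity rises on whichever sugar cells use, so improving curves can conceal untouched xylose. Engineered yeast evolved in sulfite liquor on cheap nutrients can leave almost all of it. Whether my bacterium follows suit needs checking.

I'll grow the parent at its highest tolerated hydrolysate strength, with salts or yeast extract, and assay xylose at transfer. If salts cultures keep finishing it as strength increases, the recipe stays. If not, I'll add several lines with 10 g/L extract, grown dense before every transfer, and deliver whichever isolate uses the most xylose in production medium.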